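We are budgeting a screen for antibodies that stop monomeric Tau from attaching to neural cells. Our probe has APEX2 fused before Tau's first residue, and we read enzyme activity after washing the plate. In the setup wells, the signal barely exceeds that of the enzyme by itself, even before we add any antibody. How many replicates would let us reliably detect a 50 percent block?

Replicates cannot reveal inhibition if your probe never binds. APEX2 at that end can stop Tau attaching despite intact heparin-binding repeats, possibly by concealing an N-terminal binding site.

Move the enzyme to the C-terminus. This effect has not been widely tested, so titrate old probe, new probe and free enzyme on your cells at equal concentrations around 200 nM. Correct for each preparation's specific activity, then subtract the free enzyme reading. Adopt the orientation that gives a dose-dependent increase, and calculate replicate numbers from its net signal and variability.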